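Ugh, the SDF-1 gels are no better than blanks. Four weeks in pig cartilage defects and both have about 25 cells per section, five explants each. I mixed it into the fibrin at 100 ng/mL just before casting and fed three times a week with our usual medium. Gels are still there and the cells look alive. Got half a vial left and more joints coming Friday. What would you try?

I'd try slowing the release. SDF-1 is small and probably washed out of plain fibrin within the first few feeds, whereas cells usually take a week or two to emerge from cartilage. Heparin-coated beads loaded with SDF-1 and mixed into the gel are a simple way to retain it. Free heparin won't do the same job, since it diffuses out too.

The next possibility is too little active protein. A concentration of 100 ng/mL suits a transwell, but amounts to only 2 ng in a 20 µL gel, and serum proteases can inactivate it. I'd go to about 1 µg/mL, using single-use aliquots with 0.1% BSA. The third is that few responsive cells can escape the matrix, in which case a brief, mild collagenase treatment of the defect wall, thoroughly rinsed, may help.

Both counts could also mostly reflect cells released as the articular surface erodes in culture. That may not hold in every system, so check your existing sections, grading surface loss blind alongside gel counts. If counts rise with erosion, compare the groups at similar grades as well as overall.

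Before Friday, cast a few gels without tissue, with and without beads, and collect medium at 2, 24 and 72 hours for an ELISA if you can get one. Also run an overnight transwell at 0, 10 and 100 ng/mL in low serum, using cartilage outgrowth cells if available, with a three-hour Jurkat run as the positive control. Rapid release points to delivery, no Jurkat response suggests a bad vial, and a response from Jurkats alone suggests SDF-1 is the wrong attractant for your cells.

On Friday, I'd compare blank beads, SDF-1 beads, free SDF-1 at the same higher dose, and a positive control such as 10% platelet lysate in the gel and feeds. Use five or six explants each, spreading every animal across the groups, and cast extras for day 10 to 14, since an early advantage could disappear by four weeks. Keep SDF-1 out of the medium, where it would flatten the gradient.

If only the lysate works, switch to that or PDGF-BB. If nothing does, try the collagenase treatment before buying more SDF-1.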